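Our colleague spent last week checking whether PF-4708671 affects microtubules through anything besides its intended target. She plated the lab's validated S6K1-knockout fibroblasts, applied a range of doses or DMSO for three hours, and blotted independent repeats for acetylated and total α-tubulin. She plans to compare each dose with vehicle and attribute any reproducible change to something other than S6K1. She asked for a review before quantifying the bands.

Divide each lane's acetylated signal by its total tubulin, then compare with matched DMSO across repeats, as planned. Interpretation becomes harder in cells containing S6K1, where this drug both blocks catalysis and increases Thr389 phosphorylation, possibly removing a form that supports acetylation. Her fibroblasts have no S6K1 to inhibit, phosphorylate or relocate, so that ambiguity cannot arise. A reproducible shift would indicate an action elsewhere, and a flat response would mean that none was detected under these conditions. Her analysis is sound and can proceed.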